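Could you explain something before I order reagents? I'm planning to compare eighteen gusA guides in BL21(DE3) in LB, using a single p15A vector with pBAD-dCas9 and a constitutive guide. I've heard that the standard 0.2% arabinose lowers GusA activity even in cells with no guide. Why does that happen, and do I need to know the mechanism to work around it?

Leave out the arabinose, which avoids the problem whatever its mechanism. The drop is real, but its cause is unsettled. Catabolite repression of the gus operon is one possibility. Burden from abundant dCas9 is another, though it fits less well, since making plenty of dCas9 from a glucuronide-induced promoter leaves no-guide activity high.

Your construct doesn't need induction. Its best guides cut activity about 100-fold without it, probably using dCas9 that leaks from pBAD. Keeping the sugar and adding a matched control would reveal the suppression while leaving too little range to order eighteen guides.

Start with a no-guide strain and three guides against the non-template strand early in the gene. Dilute overnights 1:50 in selective LB containing 1 mM p-nitrophenyl glucuronide, with and without 0.2% arabinose. Add a no-guide baseline with neither compound. Assay washed, permeabilized cells after 3 hours at 37°C. Once the better uninduced guides read close to that baseline, go ahead with all eighteen in medium without added sugar.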